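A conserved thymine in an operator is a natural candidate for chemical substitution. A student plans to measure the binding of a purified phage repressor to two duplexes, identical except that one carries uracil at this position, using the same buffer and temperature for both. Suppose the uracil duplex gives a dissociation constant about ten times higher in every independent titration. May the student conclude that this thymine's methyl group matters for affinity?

The student may. Uracil substitution needs further support when it has little effect and someone wishes to conclude that the methyl goes unrecognized. At one position in the phage 933W operator, for example, purified repressor binds the uracil duplex nearly normally despite a sharply altered footprint, and the same methyl on cytosine strengthens binding by around fivefold or more. A negative result therefore calls for comparing C:G with 5-methyl-C:G, with footprinting of free and bound DNA available as a way to inspect the complex.

Here, binding reproducibly weakens tenfold, so there is no negative result to explain. Uracil still pairs with adenine and differs from thymine only in lacking the C5 methyl. The loss of affinity follows from removing that group.

Calculate the net cost as ΔΔG = RT ln(Kd for uracil / Kd for thymine). A tenfold ratio corresponds to about 1.4 kcal/mol at 25 °C. This figure includes any effects on stacking and DNA shape, so it need not represent a direct contact. Report the ratio with its uncertainty, and state that the methyl contributes to affinity.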